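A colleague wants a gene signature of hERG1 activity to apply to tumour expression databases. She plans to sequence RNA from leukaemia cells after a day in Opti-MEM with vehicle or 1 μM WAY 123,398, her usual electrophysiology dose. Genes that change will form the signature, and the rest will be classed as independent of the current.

The signature risks missing real targets. That dose nearly abolishes hERG1 current in saline but blocks far less after 15 minutes in warm Opti-MEM, as measured in HEK cells. Before sequencing, she should voltage-clamp hERG1-expressing cells and compare her dose and a higher one in fresh saline, briefly warmed medium and day-old culture medium, with drug-free baselines. If block falls, she needs a series reaching sustained block, a second blocker and a hERG1-negative line expressing related channels. No gene should be classed as independent without verified strong block.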